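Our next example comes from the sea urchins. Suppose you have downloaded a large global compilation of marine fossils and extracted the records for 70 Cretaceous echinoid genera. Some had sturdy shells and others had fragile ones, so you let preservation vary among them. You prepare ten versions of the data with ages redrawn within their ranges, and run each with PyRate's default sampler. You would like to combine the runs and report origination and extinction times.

Is there any reason to remove that variation in preservation, the option called -mG? Recall when it causes trouble. With thousands of taxa, people turn to Gibbs sampling for speed, and Gibbs sampling with -mG can converge falsely. Every replicate looks settled, yet their preservation rates lie far apart, so you cannot believe any one run. The remedy there is to drop -mG, after which Gibbs gives practically the same estimates as Metropolis-Hastings.

Now look at what we actually ran. We have 70 genera, and we used the default sampler, which is Metropolis-Hastings. The troublesome combination never entered this analysis. Removing -mG would only throw away a sensible description of sturdy and fragile shells.

So keep it, and carry on in the ordinary way. Discard the burn-in, inspect the traces, and extend the runs until all effective sample sizes exceed 200. Check that the replicates broadly agree, as you always would. Then pool them and report your times with their credible intervals.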